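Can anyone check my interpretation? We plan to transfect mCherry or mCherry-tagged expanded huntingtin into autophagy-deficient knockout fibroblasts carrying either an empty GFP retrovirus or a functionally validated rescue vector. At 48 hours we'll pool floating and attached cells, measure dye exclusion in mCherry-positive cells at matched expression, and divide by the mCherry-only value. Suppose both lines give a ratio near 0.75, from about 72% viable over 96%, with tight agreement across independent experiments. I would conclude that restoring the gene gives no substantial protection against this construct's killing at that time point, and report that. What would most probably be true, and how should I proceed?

Most people would expect restored autophagy to protect, since it helps clear expanded huntingtin. Is an absence of protection believable? I think so. Transient expression can outrun clearance, and 48 hours is short. But I should ask whether the assay could hide a benefit.

Did the rescue fail? It is functionally validated, so that is unlikely. Were dead cells discarded? Floating cells are pooled. Could the division conceal different baselines? Both controls sit near 96%, and 72% leaves clear room for improvement.

What about dead cells losing their label? Soluble mCherry can leak through a broken membrane, while aggregated protein tends to stay. That could distort the absolute amount of killing. Would it make the lines look equal? If rescue reduced aggregation or the death that follows, I would still expect fewer red corpses in that line. Hiding a large benefit would take an offsetting effect or mostly background death, and nothing given points to either.

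Does matching expression remove the effect? It could remove part of it. The red signal reports huntingtin abundance, so protection that works purely by lowering abundance would move cells into a dimmer gate. The matched comparison asks whether cells survive a given load better. That is a valid question, but it sets the scope of the claim.

I think the null result is most probably real, and I hold that with moderate confidence. Report that restoring the gene gave no substantial protection at 48 hours at matched construct levels, with the confidence interval for the difference. Alongside it, show the same data for all mCherry-positive cells, so readers can see whether matching mattered.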